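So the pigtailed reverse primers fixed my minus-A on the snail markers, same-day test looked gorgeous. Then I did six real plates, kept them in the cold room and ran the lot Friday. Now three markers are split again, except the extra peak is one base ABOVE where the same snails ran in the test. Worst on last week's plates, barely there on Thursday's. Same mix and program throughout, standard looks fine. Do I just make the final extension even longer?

No. Most likely, leftover Taq is slowly adding a second untemplated base in the cold room. Tails that cure minus-A can encourage this, and longer extension or extra Taq could worsen it.

- Freeze plates at -20 °C straight after cycling, or amplify the day before running.
- If they must wait unfrozen, immediately add EDTA to 10 mM to stop Taq, then dilute before loading, since salt weakens injection. Three volumes of formamide also works.

To confirm, split a fresh PCR into frozen, cold room and cold room plus EDTA aliquots, and run them together after a week. Only the untreated cold aliquot should split. If even the frozen one does, try a shorter final extension or less Taq.

Score your existing plates against the test sizes, checking single peaks too, since a fully converted allele looks clean but runs one base long. Re-amplify ambiguous samples, especially where real alleles differ by one base. Reinjecting won't remove the extra peak.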